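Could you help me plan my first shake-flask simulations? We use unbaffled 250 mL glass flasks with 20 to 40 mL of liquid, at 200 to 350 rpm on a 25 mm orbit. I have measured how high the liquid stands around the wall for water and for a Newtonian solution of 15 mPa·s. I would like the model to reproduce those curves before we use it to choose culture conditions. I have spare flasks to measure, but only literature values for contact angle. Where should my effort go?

Put your effort into making the rounded base meet the cone tangentially. The usual quarter torus with a cone on top leaves a kink that glass does not have. Static estimates make its submillimetre offset look harmless, but it can depress the crest and tail by as much as 15 mm or so, probably by disturbing liquid that crosses it. Literature wetting values should suffice, since modest changes in contact angle or surface tension matter little.

1. Measure the maximum inner radius R, corner radius r and cone angle α from vertical. Carry the corner arc through 90° + α and begin the cone at height r(1 + sin α) and radius R − r(1 − cos α). Inspect that junction after meshing.

2. Set up a volume-of-fluid calculation with a rotating horizontal acceleration of (2πn)²d₀/2, where n is in revolutions per second and d₀ is the orbit diameter. Use k-ω SST and wall cells of about 140 µm. A laminar model can miss about half the power. You need not resolve the thin water film.

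3. Plot the height at liquid fraction 0.5 against angle from the centrifugal force, sampling 0.05 to 1 mm from the wall. A nearly level trace is film, which may be around half a millimetre thick in your viscous solution. Move inward until the outline settles.

4. Judge the leading edge, crest and tail separately. Expect crests up to 3 mm low and possibly a viscous leading edge about 15° late. Tails are least certain, but a low one with a shoulder at junction height should send you back to step 1.

5. Compare integrated viscous plus turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here d = 2R, V is fill volume, ρ is density, η is viscosity and Re = ρnd²/η, all in SI units.

Evidence on how the kink's effect varies with speed and fill is thin, so check both ends of your range. Baffles, non-wetting walls, shear-thinning broths and out-of-phase motion would need their own validation.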